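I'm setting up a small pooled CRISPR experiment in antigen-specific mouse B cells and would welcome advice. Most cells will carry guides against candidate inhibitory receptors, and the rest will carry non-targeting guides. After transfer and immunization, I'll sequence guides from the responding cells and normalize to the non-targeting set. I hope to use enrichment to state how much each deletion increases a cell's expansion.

Guide reads are shares, so they can rank fitness but cannot tell you whether edited cells expanded more or control cells expanded less. In two-population mixes with HVEM-deficient B cells, reduced wild-type division can make up most of the division gap, and wild-type cells can carry an affinity-improving mutation more often. Your genes and pooled format may behave differently, so build in a check.

1. Prepare one batch of non-targeting reference cells with a distinct allotype.
2. Mix it with your library for half the mice, and with an entirely non-targeting pool for the others. Match markers, proportions, total dose and immunization.
3. Use counting beads to obtain absolute numbers of both populations in every host. This supplies what sequencing shares cannot.
4. Compare library with control pool, then reference with reference. Put confidence intervals on both changes and their difference, treating mice as replicates and runs as blocks.

This reveals whether the library as a whole moves your baseline. Report the screen as relative fitness, and put individual hits through the same two-group design before claiming that a deletion increases expansion.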